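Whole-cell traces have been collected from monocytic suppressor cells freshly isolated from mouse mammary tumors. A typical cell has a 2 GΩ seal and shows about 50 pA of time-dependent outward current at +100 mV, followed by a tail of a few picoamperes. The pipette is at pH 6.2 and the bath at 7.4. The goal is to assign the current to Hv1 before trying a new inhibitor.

Replace the reversal test with two-second ramps from −60 to +150 mV, each corrected for its own leak. The measured current is I = gH(V − EH) + aV + b. During tiny tails, the leak term rivals the first term and drags reversal toward zero, so genuine cells fail. Between −60 and −30 mV, however, the channels are closed, so a linear fit gives a and b. Subtracting that line leaves the channel current, best read near +145 mV, where opening and driving force are large. Because Hv1 gating follows pH, establish identity by reversible suppression in acidic bath, then roughly 75% block by 200 µM ClGBI.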